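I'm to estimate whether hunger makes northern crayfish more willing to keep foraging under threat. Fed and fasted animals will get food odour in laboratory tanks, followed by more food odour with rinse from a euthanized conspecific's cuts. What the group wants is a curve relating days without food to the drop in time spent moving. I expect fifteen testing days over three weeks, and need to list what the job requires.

The curve depends on having a danger signal that works on all fifteen days. My reflex is to kill a donor every morning, since freezing supposedly spoils the cue. But this species' cut-site rinse still damps movement after about a month at −20°C, even taken down afterwards to one donor per 10 L. Three donors might do the work of fifteen.

I'd take 100 mL of rinse from each, using both sexes, then filter, pool and freeze daily vials immediately. Each thawed vial would be diluted a hundredfold and used within 3.5 hours, at 20 mL per 10 L of tank water.

I can't take that on trust, because results aren't uniform between labs, and feeble cue could look like hungry animals ignoring risk. So first I'll give fed crayfish three-week-old rinse at that dose, equally diluted fresh rinse or water, scoring each against its own baseline. If thawed is weaker, I'll dilute less or go with fresh. If it keeps up with fresh and beats water, I'll build the curve using frozen vials.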